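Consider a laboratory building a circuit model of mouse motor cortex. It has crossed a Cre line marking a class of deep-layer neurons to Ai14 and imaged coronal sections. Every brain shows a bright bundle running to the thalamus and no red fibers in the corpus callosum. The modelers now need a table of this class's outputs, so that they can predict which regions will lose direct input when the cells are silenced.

Leave the contralateral entry as unknown until it has been tested. A reporter can display a dense bundle while missing thin, scattered axons, so the thalamic signal does not validate the empty callosum. Inject a strongly expressing Cre-dependent GFP virus into one hemisphere, including large injections, and wait three to four weeks. Confirm that green somata are red and confined to the intended layer and side. Search serial sections of both the callosum and the opposite motor cortex, where green branches must be incoming. How often reporters miss pathways is unknown, so build the table from this tracing.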